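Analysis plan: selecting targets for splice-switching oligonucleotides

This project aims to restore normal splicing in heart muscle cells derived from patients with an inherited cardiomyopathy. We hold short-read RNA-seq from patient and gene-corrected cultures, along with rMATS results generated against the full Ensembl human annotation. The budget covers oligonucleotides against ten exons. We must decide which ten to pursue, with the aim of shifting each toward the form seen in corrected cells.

Shortlist an exon only after separately verifying its inclusion and skipping paths. rMATS derives templates from the annotation, so isoforms absent from heart cells can swell the significant list with both genuine and nonexistent events. Stricter P cutoffs leave some false ones, risking oligonucleotides aimed at a switch that never occurs. We will require each whole path to match a transcript demonstrably present or, failing that, require split reads across all three junctions, pooling patient and corrected cultures. Because this screen is unvalidated, RT-PCR will confirm both products before we order.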